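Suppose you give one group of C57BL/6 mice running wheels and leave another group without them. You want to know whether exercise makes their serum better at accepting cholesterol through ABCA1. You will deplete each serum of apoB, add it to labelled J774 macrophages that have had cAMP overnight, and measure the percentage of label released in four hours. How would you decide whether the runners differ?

Most efflux to this serum happens without any cAMP. Induction adds two percentage points or less, no more than roughly a fifth of the total. So you cannot call efflux from treated cells ABCA1-mediated, and runners could match sedentary mice in that total while differing in the part cAMP adds. Put every mouse's serum on both treated and untreated cells. Subtract each condition's serum-free blank, then subtract untreated efflux from treated. That difference is your ABCA1 proxy. Compare it between groups, with mice as replicates, and report it in percentage points alongside both totals.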